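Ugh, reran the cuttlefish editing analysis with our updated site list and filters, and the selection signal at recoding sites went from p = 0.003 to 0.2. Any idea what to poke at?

My first suspect is a mismatch between the new sites and the background. If the coverage or annotation filters changed, the unedited adenosines need the same treatment, so rebuild the null with identical rules.

Compare effect sizes and counts between runs, too. A similar effect with a wider interval means lost power, often from losing scarce synonymous sites. A smaller effect with more sites suggests dilution by weak edits or false calls. A smaller effect with fewer sites means the dropped ones carried the signal.

To locate the change, confirm that the old setup still gives 0.003, then run the old list with the new filters and vice versa. Split sites into retained, dropped and added, and compare their editing levels, DNA support and nonsynonymous fractions. If the additions are mostly weak, stratify by level, since the coleoid signal is strongest at highly edited sites. If the dropped sites look like SNPs or paralog mismapping, trust the new result. Look especially for a clustered mismatch filter, which can discard real cuttlefish editing and should exempt A-to-G changes.

If nothing stands out, bootstrap the difference by gene, as those two p-values may hide quite similar estimates. Then choose filters by A-to-G purity and report the effect across a range of thresholds.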